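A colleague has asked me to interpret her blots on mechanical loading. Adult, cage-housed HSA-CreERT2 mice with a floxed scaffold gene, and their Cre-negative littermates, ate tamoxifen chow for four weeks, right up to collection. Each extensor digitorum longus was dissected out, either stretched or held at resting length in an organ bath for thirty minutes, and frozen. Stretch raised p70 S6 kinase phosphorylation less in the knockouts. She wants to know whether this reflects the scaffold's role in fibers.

Rejecting these blots because dosing ran until collection would be a mistake. That concern arises when tamoxifen overlaps with satellite cell activation, as in days of overload, and differentiating progeny may recombine too. Even there, reports are mixed, and I would check sorted cells. Here the only loading lasted thirty minutes, after dissection. Satellite cells were resting throughout dosing and had no time to differentiate in the bath. I will confirm protein loss, compare the stretch response between genotypes as usual, and attribute the difference to deletion in fibers.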